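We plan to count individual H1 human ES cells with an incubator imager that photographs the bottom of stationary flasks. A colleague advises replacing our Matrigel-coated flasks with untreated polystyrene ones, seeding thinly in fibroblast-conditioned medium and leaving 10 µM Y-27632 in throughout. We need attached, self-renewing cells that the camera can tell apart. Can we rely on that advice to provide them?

Yes, this gives attached, mostly separate, self-renewing H1 cells. The imager counts a cell only if it lies on the bottom and has a distinct outline. Matrigel satisfies the first requirement, but colonies persist there even with 10 µM inhibitor, so outlines merge. Untreated polystyrene with conditioned medium and continuous inhibitor satisfies both, and a stationary flask offers the same surface as a dish. Outlines merge again as rising density creates small clusters. It follows that you should seed about 10,000 cells/cm², maintain the inhibitor, and passage with trypsin-EDTA every 3–4 days.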